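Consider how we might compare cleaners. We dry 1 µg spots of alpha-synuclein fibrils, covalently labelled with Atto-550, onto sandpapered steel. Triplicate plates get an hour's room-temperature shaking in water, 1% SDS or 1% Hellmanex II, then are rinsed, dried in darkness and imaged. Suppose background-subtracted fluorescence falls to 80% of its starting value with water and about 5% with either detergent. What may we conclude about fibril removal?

I am using the dye as a stand-in for protein, so I first wonder whether the cleaners could darken it while leaving fibrils on the steel. To account for the result, they would have to eliminate about 94% of the signal that survives water. Atto-550 is a robust rhodamine-type dye, and its covalent attachment should withstand an hour at room temperature. SDS is not a bleach, and any effect of its micelles on brightness should largely disappear on rinsing. Hellmanex is alkaline, which gives me slightly more pause, but near-total destruction under these mild conditions is unlikely. The plates are also all read rinsed and dry, and two quite different cleaners give the same answer. Detachment explains that much more readily than dye damage does.

I also wonder whether protein could hide in the sanding grooves, or be dimmed by lying directly against metal. Metal quenching acts over very short distances, so it could cause me to underestimate a thin, tightly bound remnant. A microgram dried into a small spot is, on average, many molecular layers thick, however, and open scratches remain largely visible. These effects could shift the exact residual percentage, but are unlikely to conceal most of the deposit.

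I would conclude that both detergents remove most of the dried fibril material from this steel, roughly 95% as judged by fluorescence, whereas water removes only about 20%. The result does not rank SDS against Hellmanex. It also does not show that the remaining material, nominally around 50 ng, or the material washed into the liquid has been disassembled or has lost seeding activity. That would need a separate assay, but the conclusion about removal stands.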